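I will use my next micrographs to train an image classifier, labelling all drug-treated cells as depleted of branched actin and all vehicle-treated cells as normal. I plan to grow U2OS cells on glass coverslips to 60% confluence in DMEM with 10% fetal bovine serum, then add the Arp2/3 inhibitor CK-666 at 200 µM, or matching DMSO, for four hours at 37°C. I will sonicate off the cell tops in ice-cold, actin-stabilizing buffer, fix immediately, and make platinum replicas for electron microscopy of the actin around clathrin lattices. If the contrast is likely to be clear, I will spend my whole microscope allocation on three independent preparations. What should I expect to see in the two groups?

The labels require nearly every treated cell to lack branched actin at its clathrin lattices after four hours. Would old branches simply survive? CK-666 blocks new branching without dismantling existing junctions, but endocytic actin turns over in seconds to minutes, so the original network should be long gone. What matters is how much the cells are still building in hour four.

Can they build much at 200 µM? The drug binds reversibly and holds Arp2/3 in its inactive state, with half-inhibition of purified complex at roughly 4 to 20 µM. Simple binding would leave about 2 to 9 percent uninhibited, and more if serum proteins take up some drug. Meanwhile, collapsing lamellipodia release actin monomers and Arp2/3, and serum growth factors keep stimulating assembly. If endocytosis slows, lattices linger and have longer to gather activators such as N-WASP. Each new branch provides a filament for further branching, so a small active fraction could rebuild substantial networks at exactly the sites being photographed. A cell could lose its lamellipodia and still have branched actin around its clathrin.

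Could branches instead regrow when the drug is rinsed away? That happens quickly in warm, intact cells, but cold buffer, loss of cytosol and immediate fixation leave little opportunity. Could sonication manufacture a difference? It strips some actin, but both groups receive the same stabilizing buffer and handling, so I would mainly expect added scatter. That matters less than the fact that many normal lattices have little actin at any given moment.

I therefore expect overlapping groups, with patchy branched networks in vehicle cells and a serious risk of persistent, possibly abundant, networks in treated cells, perhaps beside more flat lattices. I am unsure how much will remain, but fairly confident that treatment is an unsafe label for depletion. Before committing the allocation, run one small paired preparation under these exact conditions and score the branches around lattices blind to treatment.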